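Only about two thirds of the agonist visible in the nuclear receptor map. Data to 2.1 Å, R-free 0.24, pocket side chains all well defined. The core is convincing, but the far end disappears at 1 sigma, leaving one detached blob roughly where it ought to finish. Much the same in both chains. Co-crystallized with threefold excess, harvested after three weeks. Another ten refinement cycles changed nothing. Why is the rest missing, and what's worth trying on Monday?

Most likely the far end is there but mobile, or split between conformations. A convincing core in a well-ordered pocket argues against low occupancy, which would weaken the whole ligand. The blob could be an anchored terminal group beyond a flexible linker, or just a water. More cycles won't resolve that.

The next possibility is that the end really is gone, through cleavage over three weeks or an impurity in the stock. Move this to the top if the density stops at an ester or another labile bond. Less likely, the core is in backwards, or a lipid carried through purification shares the pocket.

On Monday, calculate a polder map omitting the tail and any waters around it, since the bulk solvent mask can hide weak density. View it at 3 sigma, alongside 2Fo-Fc at about 0.7. If a connected path appears in both chains, build one or two conformers and refine their occupancies. Also try a water in the blob. Round density, hydrogen bonds of 2.6 to 3.2 Å and no residual peak favor solvent, while leftover positive density suggests the terminal group or a buffer component. Refine the flipped pose too if it looks plausible.

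The same day, submit the stock, an old drop and a few washed, dissolved crystals for LC-MS, which is the quickest way to separate disorder from chemistry. Intact agonist alone supports disorder. A fragment matching your visible core calls for fresh, pure compound, seeding and harvesting within days. If lipid turns up, add agonist during purification so it has time to exchange. Should the tail contain sulfur or anything heavier, check an anomalous map from your existing data, though only a positive result is informative.

If the compound is intact and the tail stays invisible, model the supported atoms, keep the full ligand's identity in the deposition and report the disorder. That is publishable, provided you draw no conclusions from tail contacts.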